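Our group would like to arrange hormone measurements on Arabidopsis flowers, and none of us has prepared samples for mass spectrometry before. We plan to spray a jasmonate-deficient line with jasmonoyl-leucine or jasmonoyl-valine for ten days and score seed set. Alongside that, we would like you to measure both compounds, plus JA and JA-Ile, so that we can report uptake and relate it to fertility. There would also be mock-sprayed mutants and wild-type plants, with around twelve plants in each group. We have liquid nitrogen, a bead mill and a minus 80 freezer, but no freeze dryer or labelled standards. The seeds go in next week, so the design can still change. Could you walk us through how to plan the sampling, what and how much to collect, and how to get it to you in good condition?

Pilot the spraying first, because even active JA-Ile barely restores fertility, probably failing to reach anthers inside closed buds. Add 500 µM JA-Ile and, housed separately, 440 µM methyl jasmonate to confirm the plants can be rescued. Unless identically applied JA-Ile works, your conjugates' failure is uninterpretable, so try application inside buds or receptor binding assays.

Fresh frozen flowers are fine, and labelled standards are added at extraction, so you needn't buy any. However, spray residue looks like uptake, and whole-flower levels can't establish delivery to anthers.

- Grow separate plants for sampling and seed scoring, since cutting induces jasmonates. Aim for five replicates per group, each pooling three plants.
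- Harvest matched flower stages at a fixed time, say four hours after spraying, plus an immediate sample to estimate residue.
- Rinse every sample identically, blot, and freeze within a minute, collecting about 50 mg per preweighed tube.
- Store at minus 80 and ship unground on dry ice, with weights.

Please include the spray stocks, because contaminating JA or JA-Ile could confound the results, and send spare flowers first so we can confirm that JA-Leu separates from its isomer JA-Ile.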